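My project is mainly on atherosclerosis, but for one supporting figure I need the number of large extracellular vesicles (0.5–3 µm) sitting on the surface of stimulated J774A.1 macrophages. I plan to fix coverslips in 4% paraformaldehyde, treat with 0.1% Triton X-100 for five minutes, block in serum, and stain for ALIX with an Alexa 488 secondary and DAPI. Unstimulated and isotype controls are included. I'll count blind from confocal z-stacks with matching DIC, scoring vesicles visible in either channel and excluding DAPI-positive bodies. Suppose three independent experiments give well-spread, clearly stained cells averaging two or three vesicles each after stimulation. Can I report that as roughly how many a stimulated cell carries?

We want the number of vesicles on a living cell, and we are counting those present after fixation, detergent and many washes. The counting itself looks sound. Confocal stacks can resolve objects of 0.5 µm and above, DIC catches those with little ALIX, the isotype covers nonspecific staining, and DAPI excludes apoptotic bodies that contain DNA. Blinding deals with our expectations.

Now let's follow a vesicle through the protocol. Paraformaldehyde crosslinks proteins but leaves most lipids unfixed. We then add Triton to let the antibody reach ALIX, and it also extracts the membrane of the very object we want to count. A cell survives because it has a dense, crosslinked interior anchored to the glass. A vesicle with little internal scaffold and a small attachment may collapse or wash away. Scoring in either channel cannot rescue this, since a lost vesicle is absent from both. Paraformaldehyde can also raise membrane blebs in this size range, so we cannot even be sure that our count is a lower bound.

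Would anything in our results warn us? Well-spread, clearly stained cells show only that the cells survived. Unstimulated controls can support an effect of stimulation, but they pass through the same detergent, and three experiments would reproduce the same loss. We could see two or three vesicles whether the cell began with three or twenty. Even in a supporting figure that matters, because the number is the claim.

Fortunately, vesicles this large can be seen without an antibody. We can take DIC stacks of live stimulated cells on a gridded coverslip, process it as planned, and recount the same cells.

So we should not yet report two or three as what a cell carries, because the risk of a substantial undercount from Triton is too great. We run that one comparison first and, if the counts disagree, take the number from live cells and use ALIX only to characterise the surviving vesicles.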